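**When purification removes the evidence**

Cells that stay dark after receiving vesicles loaded with fluorescent DNA suggest a useless carrier. With a small preparation, however, one ultracentrifugation to remove free DNA can eliminate nearly all the signal beforehand, probably because few vesicles are recovered.

Ceramides, a class of lipid, can seem scarce for a related reason. When an extract is defatted with hexane and aqueous methanol, some enter the discarded hexane, and more do so as water is added. In each case, cleaning costs some of the intended target.

**Worked case**

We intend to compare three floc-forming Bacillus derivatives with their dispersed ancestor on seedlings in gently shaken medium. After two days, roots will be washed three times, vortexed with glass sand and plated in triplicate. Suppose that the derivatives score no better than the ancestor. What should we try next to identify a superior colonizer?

These counts also follow a cleanup, which penalizes whatever is most easily carried off. The washes act like the spin or the hexane, and thick, fragile biofilm is the vulnerable material. A tie could therefore conceal a much better colonizer.

Washing until the flocs disappear would deepen the bias. Repeat with just two slow dips, imaging spare roots before and after. Then place six colonized seedlings per strain in fresh medium, each with a sterile partner, and count bacteria on the partners after 48 hours of gentle shaking. If a derivative sheds heavily but leads in this transfer test, trust that result over its direct count.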